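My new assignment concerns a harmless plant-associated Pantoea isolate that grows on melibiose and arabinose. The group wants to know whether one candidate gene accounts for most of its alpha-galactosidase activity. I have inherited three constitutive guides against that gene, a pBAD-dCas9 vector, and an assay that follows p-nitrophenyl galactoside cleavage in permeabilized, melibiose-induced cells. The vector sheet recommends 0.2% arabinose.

The answer depends on seeing a large fall from a high starting activity. This organism eats arabinose, and might turn down its melibiose genes when offered it. Then even my no-guide cells would have little activity to lose, and no matched control could fix that.

I will begin without arabinose and let promoter leak supply dCas9. In E. coli, 0.2% arabinose suppresses gusA, whereas leak alone can silence it about 100-fold. I have no evidence that either holds in this isolate, so a small pilot comes first.

I will grow no-guide cells with and without melibiose to establish the window, and the guide strains with melibiose as their only added sugar. After washing and permeabilizing, I will take linear rates at 405 nm, correct for cell volume and density, and divide the induced control by each guide strain. A drop toward baseline would implicate the gene or its operon. If all three barely move, I will introduce arabinose in very small increments, staying below any dose that depresses the control.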